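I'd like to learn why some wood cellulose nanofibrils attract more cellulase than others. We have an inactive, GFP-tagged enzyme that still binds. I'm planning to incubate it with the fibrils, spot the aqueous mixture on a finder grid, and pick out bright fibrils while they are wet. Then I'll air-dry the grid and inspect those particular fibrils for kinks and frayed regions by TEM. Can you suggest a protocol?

Prepare grids both with and without 1% gelatin, and see which lets you recover more of your chosen fibrils. The reason comes from a related material. GFP-labeled bacterial cellulose nanocrystals deposited from water shift and tend to bunch together as they dry, presumably through weak attachment to the support. They also lose much of their brightness if dried before mapping. Gelatin lessens their clumping and makes them traceable between microscopes. Longer wood fibrils bearing cellulase could behave differently, but if they do shift, you risk attributing binding to a kink on the wrong fibril.

For one grid, blend dilute labeled fibrils with 2% gelatin in equal masses. For the other, substitute water for the gelatin. Incubate both mixtures for 15 minutes at 45 °C, then bring them to room temperature. Load 5 µL onto identical finder grids and blot 2 minutes later. Locate some 20 bright fibrils between the bars of each, dry, and tally those that TEM shows unmoved and free of clumps.

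Go ahead with gelatin if its tally is higher and kinks and frayed regions remain visible.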